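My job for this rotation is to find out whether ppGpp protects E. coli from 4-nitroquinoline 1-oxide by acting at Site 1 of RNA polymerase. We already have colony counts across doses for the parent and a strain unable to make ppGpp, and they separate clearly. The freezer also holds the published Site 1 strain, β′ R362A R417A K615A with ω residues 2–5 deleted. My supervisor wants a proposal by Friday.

Ordinarily I would plate the freezer strain and treat its defect as the site's whole contribution, but that allele leaves most guanine contacts standing. A dominant pathway could look unimportant.

I'll propose making β′ K615A I619A D622A Q623A with full-length ω instead. Without base recognition, survival should fall almost as far as it does without ppGpp. I'll also compare radiolabeled ppGpp binding to purified mutant and wild-type elongation complexes by nitrocellulose spotting. Until I have shown that an allele abolishes binding, I won't explain its good survival by invoking redundancy.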